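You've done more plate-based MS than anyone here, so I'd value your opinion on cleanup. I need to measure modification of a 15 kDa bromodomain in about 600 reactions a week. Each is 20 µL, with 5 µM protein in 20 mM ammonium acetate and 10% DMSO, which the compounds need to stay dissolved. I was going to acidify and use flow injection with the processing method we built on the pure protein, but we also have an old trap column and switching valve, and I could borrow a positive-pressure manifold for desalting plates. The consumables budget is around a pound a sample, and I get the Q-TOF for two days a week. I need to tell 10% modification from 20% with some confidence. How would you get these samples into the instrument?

I'd use the trap and switching valve. Flow injection with 10% DMSO is likely to shift the charge envelope away from your processing method, and free compounds will suppress the signal unevenly. Trapping costs pennies per sample, and a two-minute cycle gets through 600 in 20 hours.

Quench with 80 µL of 0.2% formic acid in 5% acetonitrile, spin the plate to pellet any precipitated compound, and inject about 5 µL. On a 2.1 mm C4 or polymeric trap, wash to waste for 30 seconds at 0.4 mL/min, ramp from 5 to 80% acetonitrile in 0.1% formic acid over 45 seconds, then flush and re-equilibrate. Buy a spare cartridge.

Deconvolve the whole envelope across the full elution peak, since modified protein may elute later, and report modified over total. First run replicate mixtures at 0, 10 and 20% modification, aiming for a standard deviation below two percentage points and carryover below 1%. Repeat a control and blank every few dozen wells.

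Desalting plates are the fallback if the valve proves unreliable, but they'd probably swallow your budget. Flow injection after tenfold dilution is reasonable only if it matches the trap on real reactions. In a heated source, roughly 5 to 15% DMSO can lower protein charge even after acidifying. This varies between labs, so for any flow injection, set the processing m/z range from a full scan of a vehicle control at the final DMSO concentration.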